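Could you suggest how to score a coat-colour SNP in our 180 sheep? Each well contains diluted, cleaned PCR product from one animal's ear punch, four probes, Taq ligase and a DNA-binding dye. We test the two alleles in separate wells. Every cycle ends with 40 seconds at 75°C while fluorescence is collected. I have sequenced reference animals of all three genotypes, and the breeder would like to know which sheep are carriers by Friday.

Keep your program and call genotypes against the reference animals in the usual way.

The length of the fluorescence read matters in real-time ligase chain reaction when you are seeking a rare allele in pooled DNA. Ligase appears to keep making false product during that hold, and the background can hide an allele present at a fraction of a percent. However, each of your wells represents one animal. An allele makes up none, about half or all of its DNA, so there is no trace signal to protect. A lower detection limit would not be expected to change your calls.

1. Prepare reference and flock samples alike, with the same PCR, cleanup and dilution.
2. Assemble the ligation reactions cold. Include both homozygotes, a heterozygote and a no-template control on every plate, preferably in duplicate.
3. Run the existing program, using one fluorescence threshold for each allele across the plate.
4. For each animal, subtract the threshold cycle (Ct) of the reference-allele well from that of the variant-allele well. If just one well never crosses, assign it the final cycle number for plotting.
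5. Plot these differences. Variant homozygotes should form a low cluster, reference homozygotes a high cluster and carriers a middle cluster. Let the known heterozygote locate that middle group, since the two probe sets may differ in efficiency.
6. Accept the plate if the known genotypes separate clearly and the no-template wells stay flat or rise well after the true positives. A late curve for the absent allele in a homozygote is ordinary background.
7. Repeat any animal that falls between clusters or comes up late in both wells, and sequence it if it remains ambiguous.

You can then send the breeder the animals in the middle cluster as the carriers.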